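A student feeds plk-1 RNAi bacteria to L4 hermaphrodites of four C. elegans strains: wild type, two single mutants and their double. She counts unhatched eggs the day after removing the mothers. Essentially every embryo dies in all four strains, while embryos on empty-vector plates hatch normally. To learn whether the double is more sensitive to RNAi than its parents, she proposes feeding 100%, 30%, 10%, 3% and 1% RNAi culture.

**1. How do such uniformly high scores arise, and when would large dilution steps be risky?**

Embryos die once knockdown is sufficient, so the score hides any excess. Large steps are risky when a clone works poorly in wild type and barely takes a hypersensitive mutant over the threshold. Substituting vector for a third of the food can then remove most of the phenotype, which favors pilot mixtures between 50% and 100%.

**2. Does that concern apply to her plates?**

No. Her wild type is fully affected too, so the clone is potent enough to work without a sensitizing mutation. It may need substantial dilution, and five mixtures at half strength or above could all give complete lethality.

**3. How should she proceed?**

She should run her wide series as proposed, mixing density-matched RNAi and vector cultures. After locating the decline, she can refine the dose until the more sensitive single shows roughly 5–20% lethality. She should then compare all four strains on one batch, retaining the vector controls.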